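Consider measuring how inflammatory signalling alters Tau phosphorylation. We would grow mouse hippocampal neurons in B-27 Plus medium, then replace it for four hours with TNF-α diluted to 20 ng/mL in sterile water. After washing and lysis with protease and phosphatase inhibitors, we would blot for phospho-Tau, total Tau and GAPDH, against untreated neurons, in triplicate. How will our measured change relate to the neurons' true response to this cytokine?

Our measured change will tell us essentially nothing about the true response to TNF-α, because replacing the medium with a solution made in water will destroy the neurons. Culture medium is roughly 220 to 300 mOsm, whereas our treatment is close to zero. The cells will swell and rupture within minutes, and over four hours much of their soluble Tau and GAPDH will leak out, to be discarded with the wash. Phosphatases and proteases will act on what remains long before we add inhibitors. We should expect weak, erratic bands, and normalising to total Tau cannot rescue a comparison between debris and healthy untreated cells.

We might wonder whether the cytokine itself would kill the neurons, but 20 ng/mL for four hours is an ordinary signalling exposure, unlikely to cause much death in healthy cultures. The damage here comes from the water.

We should instead add a concentrated stock to the existing medium, for example 20 µg/mL diluted 1:1,000, and give controls the same volume of vehicle. The ratio of phospho-Tau to total Tau will then reflect the cytokine's effect.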